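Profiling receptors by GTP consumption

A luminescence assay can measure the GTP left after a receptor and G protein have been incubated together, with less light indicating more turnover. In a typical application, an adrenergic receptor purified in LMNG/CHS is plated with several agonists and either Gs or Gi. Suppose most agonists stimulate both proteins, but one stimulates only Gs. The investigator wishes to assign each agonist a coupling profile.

Any blank in such a profile should be retested in a bilayer before the agonist is called selective. Detergent may suppress one particular pairing of ligand and G protein while the rest of the plate looks normal. Because the effect lies in the sample, changing the readout does not remove it, and control wells in the same detergent cannot exclude it.

Reconstitute a portion of the receptor in lipid, for example 12% bicelles made from 2.8:1 DMPC:CHAPSO. Confirm with GTP standards that the mixture permits detection. Repeat every pairing at saturating agonist, well below the temperature at which a 30-minute incubation halves radioligand binding. Include ligand-free wells for each G protein in each environment, and use them as the controls in Dunnett's test.

A response that reappears in lipid is reported as environment-dependent. One that remains missing both there and in a cellular assay of that pathway supports agonist-directed selectivity. Direct evidence for the detergent effect covers little ground, so each receptor needs its own comparison. Selectivity already shown in membranes is not subject to this concern.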